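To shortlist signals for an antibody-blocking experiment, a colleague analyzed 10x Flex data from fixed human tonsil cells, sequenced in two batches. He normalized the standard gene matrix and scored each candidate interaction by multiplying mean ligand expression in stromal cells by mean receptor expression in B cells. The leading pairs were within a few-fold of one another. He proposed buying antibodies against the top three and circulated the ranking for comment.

The purchase should wait until he has seen the individual probes behind these scores. His ranking compares different genes, each usually measured as the sum of about three probe pairs. Within a gene, one pair can outproduce another more than a hundredfold and account for nearly the entire signal. A ligand with one effective probe could read about a third as high as an equally abundant ligand with three. If its receptor has the same handicap, the product could be about ninefold lower, enough to reorder this shortlist.

He should return to the raw probe-by-barcode matrix and select the real cells. With all samples pooled, he should find the mean of every probe, including cells with zero counts, and compute r = probe mean / largest probe mean for that gene. Dividing by the gene's summed probe means instead will show each probe's share. For scarcely detected ligands, these ratios will be too noisy to trust.

Next he should view the distribution of r, set aside probes below 0.2, and record how many remain. Both batches need the same retained list, or the filtering itself could make them differ. For each leading candidate, the strongest probe should appear in the expected cell types, because a large signal can be off-target. Rejected probes also deserve a look in rare stromal subsets, where they might be informative.

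For every cell, he should then calculate gene value = sum of retained probe counts / number of retained probes, normalize, and rebuild the scores. Using the number of designed probes as the denominator would keep the handicap.

Finally, he should repeat this at 0.1 and 0.3, since the threshold is a heuristic, and place all the rankings beside his original. The adjusted values have no proven advantage in accuracy and are not absolute abundances. Pairs that stay near the top are the safer purchases, while those that move need independent measurement. Any model requiring integer counts should still receive sums.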